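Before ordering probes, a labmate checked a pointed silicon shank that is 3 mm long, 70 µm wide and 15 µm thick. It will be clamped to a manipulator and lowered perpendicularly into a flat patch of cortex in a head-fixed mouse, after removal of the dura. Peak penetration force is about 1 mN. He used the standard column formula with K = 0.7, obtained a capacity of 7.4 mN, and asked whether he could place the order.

His calculation is appropriate. A tip needs to be treated as free, with K = 2, when it can skate or move with the target, as on a rounded, mobile ganglion or nerve with a tough sheath. Here it meets flat, stabilized cortex squarely, so the usual pinned assumption is reasonable. With E = 169 GPa and I = wt³/12, the buckling load π²EI/(0.7L)² is indeed about 7.4 mN. That is roughly seven times the penetration force, leaving room for ordinary scatter and fabrication tolerance. He can order the probes as drawn.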